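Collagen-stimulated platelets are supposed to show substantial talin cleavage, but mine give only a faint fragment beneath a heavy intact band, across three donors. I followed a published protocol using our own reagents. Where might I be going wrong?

My best bet is that your platelets are activating without aggregating enough. Collagen-induced talin cleavage depends largely on integrin engagement and sustained calcium entry to activate calpain. Use washed platelets at about 3 × 10⁸/mL, stirred at 1,000 to 1,200 rpm at 37 °C, and sample at 0, 5, 15 and 30 minutes, because cleavage lags behind aggregation.

Next, check the buffer. Calcium-free Tyrode's, or carryover of EGTA, citrate or PGE1, can suppress the response. Resuspend in inhibitor-free buffer, rest for 30 minutes and add 1 to 2 mM calcium chloride just before stimulation.

The collagen is the third suspect, since soluble or coating preparations can be poor agonists. Use fibrillar type I, such as Horm, at 10 to 20 µg/mL, diluted in the supplier's buffer and never frozen.

To separate these in one experiment, run unstimulated platelets, your current conditions, the revised conditions, and 1 µM A23187 with 2 mM calcium for 10 to 15 minutes. Include an ionophore sample pretreated with calpeptin to confirm that the fragment is calpain dependent. If ionophore works but collagen gives poor aggregation, check stirring, collagen and inhibitor carryover. If both ionophore and aggregation work, look at calcium and timing.

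If even ionophore gives little fragment, check your antibody's epitope. Calpain produces a roughly 47 kDa head and 190 kDa rod, and clone 8d4 detects the rod while TA205 detects the head. A 6% gel separates rod from intact talin, but you need a gradient gel to retain the head too. Even a fragment with the whole epitope may blot more weakly than the intact protein, so run the same samples for Coomassie staining. Talin is abundant enough in platelets that this can reveal substantial cleavage independently of the antibody. If the fragment stains strongly but blots faintly, try another antibody.

Stop reactions by adding hot SDS sample buffer with EDTA directly to the cuvette, since pipetting out an aliquot can leave behind the aggregates containing most of the cleaved talin. If collagen alone remains weak, combine it with 0.5 to 1 U/mL thrombin, provided you don't need a collagen-specific response.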